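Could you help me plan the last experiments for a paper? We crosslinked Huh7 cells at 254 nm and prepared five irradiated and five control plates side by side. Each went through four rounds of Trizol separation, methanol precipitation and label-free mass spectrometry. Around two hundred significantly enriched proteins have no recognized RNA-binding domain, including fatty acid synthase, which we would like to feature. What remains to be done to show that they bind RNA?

For now, call them UV-enriched candidates. More free protein reaches the interphase when crosslinked complexes are present, so your control plates underestimate background. Neither extra replicates nor extra extractions will cure that. The first and last steps below matter most.

1. Repeat with SILAC. Irradiate one population and mix it equally with the unirradiated one before extraction, so both experience the same carryover.

2. Replace the methanol precipitation, which also brings down free protein. Emulsify the guanidinium-phenol suspension with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, then vortex, pellet and rinse with 95% methanol. Deplete DNA and repeat. Adjust conditions to keep RNA while losing RNase-insensitive protein.

3. From the pooled irradiated (CL) and unirradiated (nCL) intensities, calculate each bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL). The bound fraction is (CL − nCL)/(CL + nCL). Both describe recovered protein and do not give occupancy in the cell.

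4. Estimate purity by summing CL − nCL over all proteins and dividing by total intensity. Aim for roughly 90%.

5. Rank by S/N and abundance beside established binders. Clean preparations make even trace proteins significant, so be wary of scarce hits and of S/N below 1. Require S/N above 3 for any comparison between conditions.

6. Before adding protease, run equal aliquots with and without RNase on SDS-PAGE and blot for fatty acid synthase. Removing the RNA that retards it should strengthen its normal band, with S/N = (treated − untreated)/untreated. Include unirradiated material, nucleolin as a positive control and β-tubulin as a negative one, and confirm digestion with an RNA stain.

Claim binding only for proteins that shift. Equal bands mean mostly free protein, however strong the enrichment. Rare or poorly crosslinking binders can be missed, so follow up an absent or unchanged band with an independent in-cell assay.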